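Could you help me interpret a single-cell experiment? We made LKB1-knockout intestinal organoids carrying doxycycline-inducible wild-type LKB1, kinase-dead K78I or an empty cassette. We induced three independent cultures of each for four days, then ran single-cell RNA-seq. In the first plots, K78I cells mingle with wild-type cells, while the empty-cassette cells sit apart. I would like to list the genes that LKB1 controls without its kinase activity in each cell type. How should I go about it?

You need one more organoid line before you can make that list. Despite its label, K78I reportedly keeps about 10% of normal activity. That can be enough for nearly wild-type transcription, and in tumors it can restore anti-PD-1 sensitivity while leaving growth unchecked. Your cells may mingle simply because a little kinase is sufficient.

1. Build an inducible D194A line. This allele lacks the magnesium-binding aspartate, is inactive, and tends to resemble the knockout transcriptionally. Run all four lines together at the same doxycycline dose, choosing lines with matched LKB1 protein.

2. Blot for phospho-SIK or phospho-AMPK at harvest, using the empty cassette as background. Mix wild-type lysate into knockout lysate to confirm that you can see less than a tenth of the normal signal. Otherwise, a blank K78I lane tells you little.

3. Sum counts within each cell type and culture, normalize them, and take logs. For genes that wild type clearly changes, calculate each mutant's rescue as (mutant − empty)/(wild type − empty). Responses can saturate, so a value near one does not imply full enzyme activity.

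4. Put a gene on your list only if both mutants restore it. Restoration by K78I alone points to a low activity requirement, and restoration by neither suggests a higher one.

5. Where a mutant fails, confirm that it localizes normally and binds STRAD and MO25, because a damaged protein could lose scaffolding too. Rescue of the knockout with a constitutively active substrate would further support catalysis.

The residual activity may vary with substrate and induction level, and the pattern may differ in organoids, so rely on your own blots and D194A line. Until then, describe your genes as restored by a hypomorphic allele, with scaffolding untested.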